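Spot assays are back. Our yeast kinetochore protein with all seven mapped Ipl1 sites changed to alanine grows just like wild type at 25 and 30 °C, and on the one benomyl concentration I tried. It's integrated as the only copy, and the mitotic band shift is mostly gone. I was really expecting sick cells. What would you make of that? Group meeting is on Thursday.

I'd take it as a real result, and a common one. Ipl1 phosphorylates several kinetochore proteins, including Dam1 and Ndc80, and losing the sites on one often does little until a second is compromised. The reduced shift suggests you removed the main sites. There are three explanations worth considering, likeliest first.

1. Other substrates cover for it. Cross the 7A to ipl1-321 or ipl1-2 and spot at 25, 30, 33 and 35 °C beside both single mutants. Crosses to mad2Δ and a dam1 or ndc80 phosphosite mutant are good next choices. Dissect tetrads so that you can see synthetic lethality.

2. The defect is too small for a spot assay. A tenfold rise in chromosome loss can leave growth looking normal. Use a colony sectoring assay, or follow a GFP-marked centromere after nocodazole washout, which makes cells rely heavily on error correction.

3. Unmapped sites are enough. See whether the residual shift disappears with phosphatase and in an ipl1 mutant at 37 °C. Only mutate more sites if it depends on Ipl1.

Before Thursday, I'd repeat the spots at 37 °C and on 5, 10, 15 and 20 µg/ml benomyl, using two independent isolates. Include mad2Δ or another sensitive strain, because benomyl precipitates easily and your plate may simply have been too mild. Those plates take two or three days, and you can start the ipl1 cross alongside them.

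I'd also build the 7D. Ipl1 generally weakens attachments, so the phosphomimetic may be the sick one, or may partly suppress ipl1. If the sites cluster at a binding surface, add a mutant with only the best conserved ones changed to alanine. It's a long shot, but seven alanines could loosen binding enough to bypass release by Ipl1. If all the alleles behave normally in the crosses and segregation assays, these sites probably contribute little.

For group meeting, say that the seven sites account for most of the mitotic shift and that the 7A grows normally under the conditions tested, with segregation fidelity up next.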